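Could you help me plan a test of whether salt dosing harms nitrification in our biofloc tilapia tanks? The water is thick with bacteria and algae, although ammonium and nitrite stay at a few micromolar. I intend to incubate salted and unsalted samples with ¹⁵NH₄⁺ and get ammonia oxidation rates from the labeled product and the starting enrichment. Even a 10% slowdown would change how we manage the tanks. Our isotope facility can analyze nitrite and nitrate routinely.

Add a parallel set of bottles labeled with ¹⁵NO₂⁻ at each salinity. These measure ammonia oxidation from the unlabeled nitrite it supplies, however quickly the ammonium is recycled.

You need them because flocs continually release unlabeled ammonium and take up tracer. Ammonium's ¹⁵N fraction, F, will drop, and using its starting value will understate the rate. An exponential fall to half costs you nearly 30% while leaving the time course almost straight. If salt speeds that recycling, you could see a 10% slowdown in every replicate with no change in oxidation.

1. Split both salted and unsalted water into two replicated sets. Give one ¹⁵NH₄⁺ plus ordinary nitrite, and the other ¹⁵NO₂⁻ plus ordinary ammonium. Keep the additions equal, for example 1 µM each.
2. Sample at zero and about three later times for the concentrations and ¹⁵N fractions of nitrite and nitrate. Treat the nitrate aliquots with sulfamic acid to remove nitrite.
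3. If the facility can manage it, follow F in the ammonium-labeled set too, and divide the accumulation rate of labeled product by F's time average.
4. For each interval Δt in the nitrite-labeled set, find nitrite's mean ¹⁵N fraction, f. Nitrite oxidation is Δ[¹⁵NO₃⁻] / (f × Δt), and ammonia oxidation is Δ[¹⁴NO₂⁻]/Δt + (1 − f) × nitrite oxidation.
5. Verify that nitrate gains the ¹⁵N that nitrite loses. The equations allow no other nitrite sources or sinks, and flocs may assimilate or denitrify some.
6. If ammonium is subsaturating or differs with salinity, also compare first-order constants, obtained by dividing rate by ammonium concentration.
7. Compare the salt effect between methods. A gap between them that changes with salinity points to a treatment-dependent bias.

Change your dosing only if the slowdown survives the F correction or appears in the nitrite-based rates. If oxidation is too slow to dilute the nitrite label measurably, you will need step 3.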